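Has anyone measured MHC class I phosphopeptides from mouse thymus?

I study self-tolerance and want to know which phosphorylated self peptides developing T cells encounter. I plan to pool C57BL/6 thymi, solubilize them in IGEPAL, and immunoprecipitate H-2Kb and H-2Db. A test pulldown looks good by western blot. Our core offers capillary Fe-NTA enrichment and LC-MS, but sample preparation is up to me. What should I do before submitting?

Purify the peptides on a hydrophilic interaction (HILIC) tip. Ordinary C18 risks losing the most water-loving ones, and it carries over IGEPAL, which suppresses electrospray signal.

Put 10 µL polyhydroxyethyl aspartamide above a glass fiber plug, rinse, and equilibrate twice using 90% acetonitrile containing 20 mM ammonium formate, pH 3. Resuspend your dry sample in 10 µL of 200 mM ammonium formate and mix in 90 µL acetonitrile. Spin it through at 350 × g, followed by 100 µL equilibration solvent. Elute with 50% acetonitrile/0.2% acetic acid, pooling two 100 µL fractions.

Thymus releases plenty of DNA, so protect the core's capillary from clogging by homogenizing with 100 U/mL Benzonase and 2 mM MgCl₂, without EDTA.

Finally, mask carboxylates so they won't bind iron. Dry the cleaned peptides from methanol, then treat twice with 80 µL anhydrous 3 M methanolic HCl in a hood, drying after each treatment. Stop each at 15 minutes, because unwanted products accumulate.

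The supporting evidence is modest, and C18 with trifluoroacetic acid might come close. Halve a spare eluate to find out.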